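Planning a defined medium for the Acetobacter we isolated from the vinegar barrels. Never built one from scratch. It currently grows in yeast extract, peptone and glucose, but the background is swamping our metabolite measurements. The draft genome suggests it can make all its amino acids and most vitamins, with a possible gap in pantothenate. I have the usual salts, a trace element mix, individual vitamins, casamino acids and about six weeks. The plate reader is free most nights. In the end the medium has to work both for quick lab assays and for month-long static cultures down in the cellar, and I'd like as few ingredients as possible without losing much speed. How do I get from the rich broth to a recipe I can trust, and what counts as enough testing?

Start with a generous defined medium, then subtract.

1. In week one, try (per litre) 10 g glucose, 1 g ammonium sulfate, 2 g potassium phosphate, 0.2 g magnesium sulfate, trace elements including iron, and 1 mg of each vitamin, buffered with 50 mM MES at pH 6. Compare with and without 1% ethanol and 0.1% casamino acids, since many Acetobacter grow poorly on glucose and ammonium alone. If casamino acids help, try glutamate instead. If nothing grows, try lactate as the carbon source.
2. In week two, omit vitamins individually and try pantothenate alone. Use washed cells in triplicate at 30°C with good shaking, and check the final pH, as acidification can mimic a deficiency. Also compare pantothenate alone with the full vitamin mix at cellar temperature, since a vitamin that cells can make may speed growth in the cold despite adding nothing at their optimum, as biotin can in Staphylococcus aureus. This is unsettled and may not hold for your isolate, so add vitamins back only if the lean version is slower.
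3. Passage the leanest recipe at 1:100 to expose carryover, and start cellar cultures by the end of week two. Include the full vitamin version and rich broth as controls.
4. While those run, complete five passages and check uninoculated medium in your metabolite assay.

I'd trust it when three independent cultures, across two medium batches, hold a steady rate and yield, at perhaps 70% of the rich broth rate or better. It must also pass the cellar month, judged by pellicle, pH and metabolites, because OD misleads once a film forms. Weigh those vessels to track evaporation.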